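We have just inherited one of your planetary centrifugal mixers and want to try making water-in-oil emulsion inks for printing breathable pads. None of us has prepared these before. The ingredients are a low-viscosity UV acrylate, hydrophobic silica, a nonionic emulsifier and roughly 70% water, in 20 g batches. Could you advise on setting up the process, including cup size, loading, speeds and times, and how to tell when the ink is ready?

Disperse the silica in the resin first, then add the water in portions with short mixes. These settings are starting points, so check your model's load limits and set the counterbalance as its manual directs, normally including the cup, lid and adapter.

1. Use an opaque polypropylene cup of about 60 to 100 mL in the matching holder.

2. Weigh in 5.4 g of acrylate, including about 1 to 2% photoinitiator, and 0.2 g of silica, handling the powder under extraction. TPO-L or BAPO with 385 to 405 nm light suits these white inks.

3. Wet the powder with a spatula and mix for two minutes at 2,000 rpm. Add 0.4 g of emulsifier and mix for 30 seconds. It should be oil-soluble, with an HLB of about 3 to 6.

4. Add 14 g of water in 2 g portions, mixing for 30 to 60 seconds at 1,500 to 2,000 rpm until each disappears. Dissolving 1% calcium chloride in the water slows coarsening.

5. Scrape down and mix for another minute. Cool the cup whenever it feels warm, and skip the defoaming mode, which can separate the emulsion.

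The ink is ready when it is smooth, uniformly white and holds a peak, with no free water. A dab should stay intact in water. If it disperses, the emulsion is oil-in-water, so check the emulsifier and restart with smaller portions. If water pools during mixing, stir it in by hand before running again.

Finally, extrude a few stacked lines. If they slump, mix for another minute, then try 0.1 g more silica in the next batch. If they weep, use a wider nozzle or slightly more emulsifier.

Cure each layer as you print, since light penetrates poorly, then wash and dry a test pad and check that air passes through. Closed pores usually call for more emulsifier relative to silica, or 75 to 80% water.

If you later rely mainly on silica and the emulsion won't form, try shaking the water in, since centrifugal mixing may fail with particles. Also try adding the emulsifier, diluted in acrylate, just before the last water portion, so the silica can anchor first. Neither helps in every system, so check against a batch made the usual way.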